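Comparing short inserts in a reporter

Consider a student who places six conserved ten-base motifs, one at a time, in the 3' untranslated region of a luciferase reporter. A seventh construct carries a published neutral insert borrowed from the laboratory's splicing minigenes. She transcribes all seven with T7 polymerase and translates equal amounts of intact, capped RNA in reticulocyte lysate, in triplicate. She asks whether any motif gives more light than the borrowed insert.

A borrowed insert needs scrutiny when it defines the baseline for splice site choice. Although free of exonic enhancers and silencers, it may contain an intronic element that suppresses the proximal site and so conceals equally active candidates. Such assays require intronic motif screening and a panel of unrelated controls.

Here, finished RNA goes directly into a translation extract. No splicing occurs, so that bias cannot arise. The student should divide each signal by the mean for the borrowed insert, apply Dunnett's test to the log signals, and report the relative yields.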